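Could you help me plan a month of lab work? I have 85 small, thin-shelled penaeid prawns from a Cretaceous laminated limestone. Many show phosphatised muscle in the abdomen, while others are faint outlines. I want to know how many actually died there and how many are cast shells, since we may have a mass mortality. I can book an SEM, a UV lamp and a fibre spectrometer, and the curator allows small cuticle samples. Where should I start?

Most people would start at the SEM and call anything with well-laminated endocuticle a carcass, since decapods resorb inner cuticle before moulting. That could inflate your death count. The rule rests on limited lobster material, and thin prawn moults can retain their lamination down to the fine inner layers. Nobody has a reliable error rate, but lamination alone will not support even "probable carcass". Spend the month on whole bodies.

First, sort the slabs by bed and establish where comparable prawns routinely preserve muscle. This matters most, because an empty shell is informative only where a corpse would have kept its flesh.

Second, search every body for muscle in visible light and at 365 nm. The lamp will bring out your faint outlines, but shell and muscle both glow.

Third, check each apparently empty prawn with the spectrometer. Measure several spots of about one square millimetre through a 410 nm long-pass filter, divide each spectrum by its maximum, and compare with unmistakable muscle and cuticle from your limestone. Muscle may add a broad band at 500–700 nm, though your own references must confirm that. A moult should match cuticle throughout.

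Fourth, score articulation. An absent carapace with sternum, limbs and pleon still connected suggests shedding. Decay tends to loosen the carapace and then detach the entire cephalothorax. Trust the moulting pattern only where the water was quiet and sediment or microbial mats covered remains quickly.

Finally, count prawns with muscle as carcasses. Count well-exposed prawns lacking the expected muscle as moults, most confidently if the carapace is selectively missing. Report the others as indeterminate, and give the evidence for each decision. Only the carcasses belong in your mortality argument.

If you still want SEM time, use it afterwards to test whether any cuticle feature separates these independently classified groups.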